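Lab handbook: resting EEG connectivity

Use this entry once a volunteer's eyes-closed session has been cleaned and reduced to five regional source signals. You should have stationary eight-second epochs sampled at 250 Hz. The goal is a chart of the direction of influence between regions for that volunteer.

1. Obtain partial directed coherence (PDC) from an autoregressive model, using the Bayesian information criterion for order and a minimum of 100 phase-randomised surrogates. This provides the linear picture.

2. Never report that chart unchecked. A handful of nonlinear couplings can scatter significant but fictitious connections among otherwise uninvolved regions.

3. Run partial mutual information on mixed embedding (PMIME), because it accommodates nonlinearity. Cover all realistic delays, let nearest-neighbour selection add informative lags until improvement is insignificant, and retain nonzero scores.

4. Compare edge counts and identities. When PDC is far more crowded and contradicts PMIME, flag every PDC connection, since the damage is not local.

5. Consider band-specific coupling, such as alpha-only influence, because PMIME can fail there. Choose PDC for linear band-specific coupling and PMIME for broadband nonlinear coupling. Write "unresolved" for coupling both nonlinear and band-specific.

6. Validate locally, as other groups' findings vary. Simulate known linear, quadratic and band-limited networks about 100 times with our epoch length and spectra. Each missing edge should be detected at or below roughly the nominal rate.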